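In mouse dendritic cells grown from marrow with GM-CSF and activated with lipopolysaccharide (LPS), lowering glucose activates the energy sensor AMPK and shuts down the growth regulator mTORC1, whereas replacing glucose with galactose does neither. Using galactose to mimic starvation therefore misses mTORC1's response to glucose shortage. Both treatments prevent accumulation of the transcription factor HIF1α, so its loss does not prove that mTORC1 is off.

Switching to galactose slows glycolysis and raises ATP-linked respiration in these cells. That respiration may supply enough energy to keep AMPK off and mTORC1 on. Alternatively, galactose may provide enough sugar intermediates to satisfy their upstream sensors.

To test whether mTORC1 responds to glucose shortage in these cells, lower glucose without adding another sugar. This reveals the inhibition that galactose misses, although it cannot separate glucose sensing from fuel shortage.

A workable recipe is to activate cells with 100 ng/ml LPS for 8 hours, wash, and culture for 20 hours in test media. Make these from glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Titrate glucose downward from 10 mM to find the mTORC1 threshold. Blot phosphorylated S6K and S6 (pS6K and pS6) for mTORC1 activity, and phosphorylated acetyl-CoA carboxylase (pACC) for AMPK activity. Include a 20 nM rapamycin control to define the signal when mTORC1 is off, and confirm that deprived cells remain viable.

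Whether the mismatch extends to other timings, stimuli or cells, including other dendritic cells, isn't established. In those cases, first compare pS6K and pACC at your intended interval in 10 mM glucose, 10 mM galactose and no sugar, with the same controls.

- If galactose and no sugar differ, use glucose titration to study shortage.
- If both lower pS6K alike, galactose is adequate for that readout.
- If neither lowers it, check for residual glucose before concluding that mTORC1 is insensitive.

In these activated dendritic cells, galactose remains suitable for asking whether glucose restriction blocks HIF1α or raises mRNA for the cytokine subunit Il12a, because both treatments agree. However, they block HIF1α by different routes. Switching to galactose also stops nitric oxide production, so do not credit every effect to slower glycolysis. A glucose-plus-galactose control checks for direct galactose effects and should resemble glucose alone.

In these cells, substitute 10 mM galactose to slow glycolysis with mTORC1 still on, and lower glucose itself to learn how AMPK or mTORC1 responds to shortage.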